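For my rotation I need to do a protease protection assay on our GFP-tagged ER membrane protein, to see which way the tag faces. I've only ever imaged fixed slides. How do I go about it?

Use the fluorescence protease protection assay, which you can do on a microscope in an afternoon. You open the plasma membrane with digitonin, leaving the ER intact, and then add protease. Cytosolic-facing GFP disappears, while luminal GFP survives.

Plate cells in polylysine-coated glass-bottom dishes and transfect a day ahead, aiming for 60 to 70% confluence and modest expression. You also need soluble GFP or mCherry to report permeabilization, a luminal control such as ER-targeted mCherry-KDEL, and ideally an ER protein with a known cytosolic tag. The cells stay unfixed, so ask someone to show you time-lapse acquisition and focus lock on an inverted microscope.

Work at room temperature in KHM buffer, which is 110 mM potassium acetate, 20 mM HEPES and 2 mM magnesium chloride at about pH 7.3. First titrate digitonin, starting around 20 µM and trying 10 to 80 µM. Choose the lowest dose that drains the soluble fluorescent protein within a minute or two while the luminal marker stays put. Digitonin is toxic, so take care with the powder.

For the experiment, wash three times in KHM and start imaging every five to ten seconds at low laser power. Record a baseline, add digitonin for your chosen time, rinse, then add 50 µg/mL proteinase K and record for five minutes. Pipette gently without touching the dish, and practice on a spare first, since losing focus or cells is the usual beginner's problem. Run one dish without protease to measure bleaching.

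In Fiji, plot background-subtracted intensity for ten or more cells per dish, and repeat on three days. Loss within a couple of minutes, with the luminal control intact, means the tag faces the cytosol. Persistence means it is luminal, provided the cytosolic control disappears.

If live imaging is awkward, stain lightly fixed cells with anti-GFP and a red secondary after either digitonin or Triton. A cytosolic tag stains with both, while a luminal one needs Triton.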